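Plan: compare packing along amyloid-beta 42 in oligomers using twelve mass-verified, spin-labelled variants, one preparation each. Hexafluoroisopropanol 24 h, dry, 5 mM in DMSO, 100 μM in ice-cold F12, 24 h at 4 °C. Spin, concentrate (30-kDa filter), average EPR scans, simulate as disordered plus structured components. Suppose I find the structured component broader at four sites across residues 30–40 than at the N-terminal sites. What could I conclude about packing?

The first thing to settle is what makes your structured component broad. Both slower label motion and interactions between nearby spins can do it, and a simulation can trade one against the other. That would matter if you wanted distances, but it matters much less for a regional comparison, because restricted motion and closer neighbours both point towards tighter packing. With one label per chain, any spin interaction is between chains. Look at the outer splitting and spectral wings to judge which effect dominates, and use the same fitting constraints throughout.

Free monomer or label released by cysteine in F12 could add sharp signal. However, both should largely pass the 30-kDa filter while oligomers are concentrated, and what remains would mainly affect the disordered component's weight. Label loss would also weaken spin interactions, so it could create your pattern only by stripping the structured N-terminal sites heavily and selectively. That is less likely than a real packing difference, though I would give little weight to any N-terminal width fitted from a very small structured fraction.

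Each variant is also its own assembly reaction, so a substitution or an unusual preparation could shift one site, and averaging scans would not reveal that. To explain your result, though, four separately prepared variants would have to shift in the same direction and happen to cluster in one region. That is unlikely if the difference clearly exceeds the scatter among your N-terminal sites.

You could reasonably conclude that, within the structured population, residues 30–40 are more tightly packed than the N-terminal region, consistent with a C-terminal oligomer core. Keep the claim regional, since these data would not reliably rank individual sites or establish parallel, in-register sheets. To attribute the broadening specifically to proximity between chains, dilute a C-terminal variant with unlabelled peptide and see whether its spectrum narrows.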